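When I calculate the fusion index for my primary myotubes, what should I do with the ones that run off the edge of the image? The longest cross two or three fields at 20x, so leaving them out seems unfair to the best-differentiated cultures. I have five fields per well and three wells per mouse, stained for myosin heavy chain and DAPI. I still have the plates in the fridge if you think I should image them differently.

Keep them in. Fusion index counts nuclei, so you don't need whole myotubes: divide the nuclei inside myosin-positive cells with at least two nuclei by all nuclei in the field. Count only nuclei whose centers lie within the image.

- If a cut-off myotube shows just one nucleus, check the neighboring field. If these are rare, your existing images are fine.
- If they're common, or you want nuclei per myotube, take stitched 10x scans (3 by 3, with 10 to 15% overlap) at preset positions. Count within a central frame, using the margin to follow myotubes outward.

Reimage soon if you need to, since staining fades. Aim for at least 500 nuclei per well, score blind, and average the wells so that each mouse is one replicate.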